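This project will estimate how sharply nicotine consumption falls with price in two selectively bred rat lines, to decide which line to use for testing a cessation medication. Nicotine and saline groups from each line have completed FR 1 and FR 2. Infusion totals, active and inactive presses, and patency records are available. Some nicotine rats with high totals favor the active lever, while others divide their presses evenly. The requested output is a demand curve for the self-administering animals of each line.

Escalation will include every patent rat whose training infusions exceed the upper 95% confidence limit of its line's concurrent saline mean, regardless of lever preference. Requiring preference first would restrict the curves to early discriminators and could distort the line comparison, because inexpensive nicotine may give rats little reason to press selectively.

Rats first achieving a 2:1 preference across three escalation sessions will join the demand analysis as late acquirers, with no further intake requirement. Those never achieving it will be omitted. Because support for this rule is limited, curves will also be fitted without late acquirers.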